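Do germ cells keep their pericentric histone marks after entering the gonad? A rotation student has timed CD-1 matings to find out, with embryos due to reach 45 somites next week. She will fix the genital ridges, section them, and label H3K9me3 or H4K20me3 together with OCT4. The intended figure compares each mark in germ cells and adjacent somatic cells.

The usual approach is to fix once, stain, and treat bright somatic nuclei as proof that dark germ cells lack the mark. That assumes preparation affects both equally, yet at E11.5 routine fixation can make germ cells alone look nearly empty.

Observed brightness combines abundance with detectability. If overfixation were lowering detectability, further fixation would worsen matters. Instead it preserves the signal, for reasons still unproven, so the remedy is to fix more.

Fix the ridges for three hours in ice-cold 4% paraformaldehyde and cut cryosections. Wash with PBS, then **post-fix on the slide for 30 minutes at 37 °C**, for which the same fixative is reasonable. Ten minutes at room temperature is insufficient, but makes a useful comparison slide. Rinse, omit heat retrieval, block, and apply antibodies overnight at 4 °C.

Since support from sections is limited and qualitative, also dissociate fresh ridges and dry the cells slowly on slides coated with 1% paraformaldehyde and 0.15% Triton X-100, pH 9.2. At matched imaging settings, measure whole nuclei and DAPI-dense regions. Claim loss only when both preparations show it.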